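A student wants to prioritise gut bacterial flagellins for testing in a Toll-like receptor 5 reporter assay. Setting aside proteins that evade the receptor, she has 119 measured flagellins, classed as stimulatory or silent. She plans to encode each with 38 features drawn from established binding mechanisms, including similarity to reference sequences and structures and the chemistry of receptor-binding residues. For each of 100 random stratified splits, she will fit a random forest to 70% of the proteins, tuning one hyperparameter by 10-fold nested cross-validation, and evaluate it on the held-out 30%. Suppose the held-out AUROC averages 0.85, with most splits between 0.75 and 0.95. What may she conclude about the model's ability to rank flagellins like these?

She may conclude that the model ranks flagellins like these well enough to prioritise them for testing. Given one stimulatory and one silent protein, it should put the stimulatory one higher about 85% of the time.

With 38 features and only 119 proteins, it is reasonable to ask whether the forest is fitting chance patterns. It can certainly do so in training, but those patterns would not generally help on the roughly 36 proteins held out each time. For the procedure to inflate the score, test labels would have to influence the model. Here the features come from established binding mechanisms, tuning stays within the training data, and she averages all the splits. Luck in the dataset as a whole is also an inadequate explanation. With reasonably balanced classes, an uninformative model would score about 0.5, give or take roughly 0.05 to 0.08, far short of 0.85.

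The spread from 0.75 to 0.95 is about what such small test sets should produce. Because the splits reuse the same proteins, it describes sensitivity to the split and does not represent 100 independent validations.

Her conclusion applies to stimulatory and silent flagellins with similar relatedness to those she trained on, and does not extend to the evaders she excluded. Within that scope, she can refit on all 119, rank her candidates and take the highest scorers into the reporter assay as the likeliest stimulators.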